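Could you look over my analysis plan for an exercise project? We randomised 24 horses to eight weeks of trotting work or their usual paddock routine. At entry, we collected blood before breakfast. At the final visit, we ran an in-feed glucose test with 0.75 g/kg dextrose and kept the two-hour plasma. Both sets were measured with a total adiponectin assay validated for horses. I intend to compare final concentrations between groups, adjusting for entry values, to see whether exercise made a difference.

Your assay measures total adiponectin, and that makes the two-hour plasma suitable for this comparison. Mixing resting and post-test samples causes trouble when the outcome is high molecular weight (HMW) adiponectin or the HMW-to-total ratio. The HMW fraction commonly gains around 20–50% during the test, which can look like an improvement since entry. The total concentration appears to change little over those two hours, so you can keep your plan.

1. Check the usual assay records, including agreement between duplicates, plate controls and whether readings fell within the working range.
2. Match each horse's entry and final results, and plot them by group. Account for any horse that did not finish.
3. Fit the linear model: final concentration = intercept + b × entry concentration + c × group. Code exercise as 1 and the paddock routine as 0. The coefficient c estimates the effect of exercise for horses with the same starting concentration.
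4. Inspect the residuals. If their spread grows with concentration, take natural logarithms of both measurements and refit. The percentage difference between groups is then 100 × (exp(c) − 1).
5. Report the adjusted difference with its 95% confidence interval. Base your conclusion on that contrast, since both groups may have changed with the season. With 24 horses, a wide interval could leave a useful effect unresolved.
6. Describe the feeding conditions at each collection, and call the outcome total adiponectin throughout, so that readers know which form the result concerns.

You do not need replacement samples, a correction factor or an adjustment for the glucose response. A convincingly higher adjusted concentration in the exercised horses can be read in the usual way, as evidence that the programme raised total adiponectin relative to the paddock routine.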